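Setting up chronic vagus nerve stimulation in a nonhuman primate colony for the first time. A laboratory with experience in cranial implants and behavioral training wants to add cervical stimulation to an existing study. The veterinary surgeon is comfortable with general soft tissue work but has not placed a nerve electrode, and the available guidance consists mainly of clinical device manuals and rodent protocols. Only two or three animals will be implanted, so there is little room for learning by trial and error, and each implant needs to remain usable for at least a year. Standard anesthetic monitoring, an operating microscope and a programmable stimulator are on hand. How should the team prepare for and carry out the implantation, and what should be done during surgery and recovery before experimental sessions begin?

Bring in a surgeon who implants clinical vagus stimulators for at least the first case, and rehearse together on a cadaver of the same species. Implant one animal, then wait about a month before the next so that lessons carry forward.

Use a fully implanted generator if scheduled stimulation is enough. If you need trial-locked timing, routing the leads to a connector on the cranial implant is often better, at some added infection risk. Check MRI compatibility if you scan. A macaque vagus is roughly 2 mm across, but have several sizes of helical or soft cuff electrode ready, and choose one that touches without squeezing.

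Use the left nerve to limit cardiac effects. Give cefazolin at about 25 mg/kg before incision and multimodal analgesia, and keep atropine available without giving it routinely, since it masks the cardiac test. With the animal supine, approach medial to the sternocleidomastoid and open the carotid sheath. Find the vagus between and behind the carotid and jugular, and free about 3 cm under the microscope. In rhesus macaques, the sympathetic trunk usually runs alongside and sometimes merges with it, so trace the trunk throughout and keep it outside every coil. If they are fused, delicately open the shared epineurium and separate them, sparing the fascicles. Otherwise handle only the surrounding tissue. Preserve the nerve's vessels and avoid nearby monopolar cautery. Leave a strain relief loop anchored to fascia, check slack with the head turned both ways, and put all hardware away from incisions and the chair collar.

Before closing, measure impedance and give 30 second trains at 30 Hz and 100 µs per phase, with at least 30 seconds of rest, rising from 0.1 mA toward 1.5 mA. In rhesus breathing spontaneously under propofol, look for breathing to slow by over 20% late in the train. Left vocal fold movement or laryngeal EMG confirms recruitment even if heart rate doesn't change. If neither appears, check connections, contact, neuromuscular blockade and nerve identity. Stop for marked bradycardia. If heart rate rises, look for enclosed sympathetic tissue, reseat and retest.

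Allow three to four weeks before stimulating, protecting the wounds and watching for swelling, voice change, swallowing trouble and weight loss. Then increase from 0.1 mA in small steps under ECG, staying below coughing or distress. Record impedance weekly and laryngeal threshold during routine sedations, and keep a postoperative radiograph for comparison if the lead later fails.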